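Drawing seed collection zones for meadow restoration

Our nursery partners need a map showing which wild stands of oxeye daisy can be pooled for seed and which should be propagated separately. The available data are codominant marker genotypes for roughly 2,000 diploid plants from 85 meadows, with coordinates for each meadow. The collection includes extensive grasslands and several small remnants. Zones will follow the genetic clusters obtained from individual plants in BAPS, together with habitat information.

Establish that the clustering search is adequate before drawing boundaries. Choosing a maximum K a little above the expected number of zones is unreliable for a collection this large. That setting also caps the detail of the initial partition, and a small remnant with only slight differences may never be separated later. Its seed would end up pooled with another population's.

1. Run group-level clustering with meadows as the groups, beginning with ten runs at K = 30. With so few units to move, good solutions are easier to find.
2. Write down the highest log marginal likelihood (logML) as the reference score. A plant-level search could return this very partition, so it ought to do at least as well.
3. Run replicated plant-level searches without changing the plants, loci or likelihood model. The analytically calculated scores can then be compared directly, and exp(logML_A − logML_B) gives the posterior odds of A against B under a uniform prior. Reject results below the reference, since repeatable runs can share one mistake.
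4. Take K into the hundreds in large jumps, such as 100, 300, 500 and 800. This is the main remedy, because finer starts give small groups a chance to survive, while surplus clusters merge. Finish only when the score has reached the reference and further jumps bring no gain. These numbers have had little testing, so your scores must decide the endpoint.
5. Add a search starting from the best meadow partition if the software offers this. It can reach a good answer at a modest K.
6. Select the highest logML and compare membership across both routes, since even a score above the reference may not be the global optimum. Examine small clusters for close relatives, which can score well without being populations.
7. Only now estimate any admixture and draw the zones. Attach the K values and both levels' scores so that others can judge the search.

Where meadow labels are missing or sowing has thoroughly mixed the stands, the reference is absent or weak, so depend on increasing K.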